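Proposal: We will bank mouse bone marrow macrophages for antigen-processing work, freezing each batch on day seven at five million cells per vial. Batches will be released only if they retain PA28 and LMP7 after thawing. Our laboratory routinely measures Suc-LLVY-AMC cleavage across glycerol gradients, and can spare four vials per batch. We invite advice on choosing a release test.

Review: Release depends on two particular components, whereas your routine assay totals the work of a mixture. Such totals can survive a component's loss if other contributors dominate or replace it.

In macrophages, removing PA28α/β can leave the peak nearly intact, possibly because 19S-capped particles supply most of it. Standard β5 replaces missing LMP7, and reports disagree, for unknown reasons, on whether cleavage then falls, holds or rises. An activity test could therefore pass deficient batches.

Please blot every batch for both proteins, since cleavage reliably reports neither. PA28β in unfractionated lysate is a reasonable marker, though it may miss selective PA28α loss. Findings vary among laboratories, so first run wild-type, PA28-deficient and LMP7-deficient cells through your own preparation. Add an activity threshold only if their separation clearly exceeds replicate scatter.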